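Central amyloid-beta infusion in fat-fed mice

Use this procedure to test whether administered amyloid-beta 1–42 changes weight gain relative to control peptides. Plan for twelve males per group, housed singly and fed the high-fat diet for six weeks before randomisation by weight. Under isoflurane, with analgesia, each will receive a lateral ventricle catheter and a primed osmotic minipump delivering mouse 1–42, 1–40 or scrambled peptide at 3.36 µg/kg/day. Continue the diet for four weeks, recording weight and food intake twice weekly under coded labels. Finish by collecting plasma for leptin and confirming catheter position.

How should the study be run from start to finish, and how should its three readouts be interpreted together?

The straightforward reading is that a weight difference between 1–42 and both controls reflects the peptide. After the dietary lead-in, record baseline weight and intake, randomise, and implant primed four-week pumps, mixing groups across surgery days. Monitor recovery and continue coded measurements. On day 28, collect plasma at a consistent time and fasting state, check residual pump volume, and verify placement, excluding misplaced catheters before decoding. Compare weight trajectories with the mouse as the unit.

Greater gain with greater intake suggests overeating, while gain without extra intake suggests lower expenditure. Higher leptin supports added fat and, alongside sustained eating, is consistent with leptin resistance without proving it. Similar changes with 1–40 indicate an effect shared by both amyloid peptides, and no difference means no detectable effect of this regimen.

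Postoperative weight loss could mislead if it differed between groups. However, all receive the same surgery, and the dip usually lasts only days of a four-week study. The comparison therefore holds, with weight gain as the primary result and intake and leptin helping to explain it.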